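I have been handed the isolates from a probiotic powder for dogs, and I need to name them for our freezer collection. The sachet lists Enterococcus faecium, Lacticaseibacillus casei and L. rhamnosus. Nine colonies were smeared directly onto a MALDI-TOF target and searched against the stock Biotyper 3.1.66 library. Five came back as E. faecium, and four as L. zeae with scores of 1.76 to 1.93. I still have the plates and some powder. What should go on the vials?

If I rushed, I would write L. casei on four vials that most likely hold L. rhamnosus, and then report L. rhamnosus missing. The argument is tempting, since L. casei is the closest relative of L. zeae and has one library spectrum, while L. rhamnosus has thirteen. But having many entries does not ensure that a species matches them. With direct smears of probiotic isolates on this library, L. zeae at 1.7–2.0 usually means L. rhamnosus, so that is my first test.

I will start by opening the ranked matches. A near tie between L. casei and L. zeae well above 2.0 would tentatively favor L. casei, but my scores are too low for that. Respotting with 70% formic acid may give me better spectra.

Then I need L. rhamnosus primers known to exclude L. zeae and L. casei. My positive control will be L. rhamnosus, and my negatives will be L. zeae, L. casei and L. paracasei. If the DNA is amplifiable but tests negative, I will try L. casei and L. paracasei assays, then housekeeping gene or genome sequencing. Positives need an independent assay. I can use 16S to support L. rhamnosus, though it would hardly separate L. casei from L. zeae.

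The sachet lists L. rhamnosus, which supports my guess. Its L. casei could well be L. paracasei, and nine colonies are too few to exclude either. For 95% detection I need ln(0.05)/ln(1−p) random picks, where p is the species' share of colonies, so a 10% share takes 29. I will also run PCR on pooled plate growth and on the powder. A signal from the powder alone would suggest scarce or nonculturable cells.

My expectation rests on one laboratory's experience, and veterinary strains might behave differently. The vials get isolate numbers now and species names after confirmation.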